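A hasty reader, seeing mouse sections unstained by antibodies to both a repeat protein and its tag, would declare the protein absent. Denatured extracts can nevertheless contain it. Both stains need accessible protein, and its shape possibly hides it from both.

Agreement can also create a false positive. Antibodies from several suppliers may mark the same wrong band on a blot, probably because they recognise overlapping regions. In each case, apparently separate witnesses have one weakness.

**Worked case**

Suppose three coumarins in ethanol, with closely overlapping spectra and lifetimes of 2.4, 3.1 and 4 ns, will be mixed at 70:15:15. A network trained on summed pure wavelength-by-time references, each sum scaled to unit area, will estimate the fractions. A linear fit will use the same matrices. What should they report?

Both methods depend on the same reference spectra, so a mismatch can mislead them together. Those spectra correspond to the antibodies' shared region, and slight deviations in the real mixture are probably read as composition. Expect superb synthetic scores, yet possibly errors of ten points or more, with a minor dye reported as nearly absent. Which dye gains cannot be deduced beforehand.

The preferred starting point, on modest evidence, is to make the network rely on lifetimes. Build the sums, rescale each channel's decay to start near one, and reject dim channels with a fixed mask. Retrain, process the real mixture identically, and check whether both 15% components are recovered.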